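How can a kidney stone contain living bacteria and give a negative culture? After brief hand grinding, the few organisms probably stay locked in coarse fragments and never reach the plate. Beating the stone to a slurry can reveal them.

Spectroscopists meet the reverse journey. They boost magnetic resonance signals from fungal walls with a dissolved radical, yet soaking can achieve nothing where grinding succeeds, probably by bringing radical and wall together. In both cases, a failure of passage looks like a fact about the specimen.

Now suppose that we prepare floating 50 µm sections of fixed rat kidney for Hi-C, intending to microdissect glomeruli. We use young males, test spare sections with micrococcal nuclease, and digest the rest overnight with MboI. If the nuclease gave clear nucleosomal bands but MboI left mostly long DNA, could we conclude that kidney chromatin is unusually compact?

Again something must cross dense material, and a slow crossing would pass for resistance. MboI corresponds to the radical, and the slice to the wall. We could be crediting chromatin with an effect of our vibratome setting. Grinding is no use to us, though, because the glomeruli must stay in place.

So we shorten the journey. In mouse liver, MboI works poorly above about 10 µm, even where micrococcal nuclease works well, perhaps because MboI is larger. Those clear bands therefore prove nothing about its access. For kidney this remains a suspicion, so digest 10, 20 and 50 µm sections with MboI. If thickness is responsible, the thinnest should give the shortest smear. To keep them intact, start from 1% paraformaldehyde for four hours at 17°C, which carries 8–10 µm liver through an hour of 1.2% SDS at 65°C.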